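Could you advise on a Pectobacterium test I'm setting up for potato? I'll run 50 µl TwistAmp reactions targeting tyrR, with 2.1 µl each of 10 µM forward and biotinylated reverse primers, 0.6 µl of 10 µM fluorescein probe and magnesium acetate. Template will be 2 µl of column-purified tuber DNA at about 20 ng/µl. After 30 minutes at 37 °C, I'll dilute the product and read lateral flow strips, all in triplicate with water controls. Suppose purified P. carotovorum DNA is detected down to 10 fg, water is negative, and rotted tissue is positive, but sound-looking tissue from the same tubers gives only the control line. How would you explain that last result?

The sound-looking tissue most likely contains no Pectobacterium, or too little to detect in the portion you sampled.

Soft rot is local. The bacteria reach enormous numbers in macerated tissue, while intact flesh nearby can carry very few. The control line shows that the strip ran, and the positive rotted samples show that your extraction and assay work on tuber material.

Might potato DNA be masking a weak positive? Background DNA can suppress recombinase polymerase amplification, but that generally becomes important at hundreds of nanograms to micrograms per reaction. You are adding only about 40 ng in 50 µl, and it is column-purified, so substantial inhibition is unlikely. Your 10 fg limit is roughly two bacterial genomes, and even a tenfold loss of sensitivity would leave you detecting a few dozen.

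Report those samples as Pectobacterium not detected. The result applies to the tissue tested, since latent bacteria tend to sit in lenticels, wounds and the stolon end, which are the places to sample when screening symptomless tubers.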